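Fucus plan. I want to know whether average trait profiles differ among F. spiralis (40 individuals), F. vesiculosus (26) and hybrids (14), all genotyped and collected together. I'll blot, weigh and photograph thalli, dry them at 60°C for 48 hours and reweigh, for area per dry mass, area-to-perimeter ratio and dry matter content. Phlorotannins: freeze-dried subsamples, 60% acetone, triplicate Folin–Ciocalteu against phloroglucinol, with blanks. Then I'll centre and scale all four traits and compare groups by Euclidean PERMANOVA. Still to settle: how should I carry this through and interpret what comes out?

I'll follow a thallus through first. Blotting removes mucilage as well as water, and photography lets it dry, so I'd blot consistently and weigh promptly. Flattening overlaps branches, while bladders and receptacles project imperfectly, so I'd spread fronds and record reproductive state. Oven drying loses little besides water but can oxidise phlorotannins, so I'd freeze comparable vegetative subsamples beforehand and account for their mass. Freeze-dried tissue takes up moisture, so I'd keep it sealed. Acetone evaporates, attacks polystyrene and extracts pigments, which capped polypropylene tubes, dilution and matched blanks handle. The assay's carbonate can cause haze, which I'd spin out.

Folin reagent also responds to other reductants. Could they create a group difference? They would have to rival phlorotannins, which typically make up several percent of Fucus dry mass, so I doubt it. I'd simply report phloroglucinol equivalents.

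My other concern is spread. If the 14 hybrids vary most, PERMANOVA will reject too readily, whereas greater spread among the 40 spiralis would make it conservative. Scaling traits doesn't equalise group variances. However, this mainly matters when spreads differ substantially and the result is marginal. It would not produce well-separated centroids, and with parents that differ in form, I expect a real difference in averages.

I'd therefore go ahead, averaging the triplicates to one value per individual, logging strongly skewed traits before scaling, and using 9,999 permutations. I'd report R² and Holm-adjusted pairwise comparisons alongside PERMDISP, a PCA and trait means with intervals. Only if spreads clearly differ would I confirm with a test allowing unequal dispersions. I'd read a significant result with separated centroids as different average profiles at this site, remembering that area-to-perimeter ratio reflects size as well as shape and that two traits share dry mass. A nonsignificant hybrid comparison would not establish that hybrids match that parent.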